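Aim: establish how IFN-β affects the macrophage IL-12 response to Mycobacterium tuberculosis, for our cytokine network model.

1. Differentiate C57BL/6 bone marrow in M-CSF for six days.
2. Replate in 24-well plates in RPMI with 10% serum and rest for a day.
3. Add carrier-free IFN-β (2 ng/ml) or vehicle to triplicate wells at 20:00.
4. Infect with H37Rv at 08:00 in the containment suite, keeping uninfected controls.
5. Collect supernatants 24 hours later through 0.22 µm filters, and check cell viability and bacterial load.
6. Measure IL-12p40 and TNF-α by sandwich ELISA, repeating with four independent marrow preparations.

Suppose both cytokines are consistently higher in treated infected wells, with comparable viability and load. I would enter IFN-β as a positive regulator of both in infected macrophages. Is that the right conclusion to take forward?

Putting the steps on a timeline, we see that IFN-β arrives at 20:00 and the bacteria at 08:00. The macrophages therefore spend twelve hours responding to interferon before they meet anything that induces IL-12.

We can set several artefacts aside. Carrier-free protein at this dose makes contaminating stimulants unlikely, and uninfected controls would reveal direct cytokine induction. Comparable viability and load argue against differences in surviving cells or bacterial stimulus. Filtration applies equally to both arms. The p40 subunit is shared with IL-23, so we should label it as p40, but that would not explain away its rise. The increase would probably be real.

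What it means depends on the timing. Overnight pretreatment comes naturally from antiviral assays, where we want a protective state established before challenge and earlier exposure mainly strengthens the same effect. Macrophage cytokine responses need not behave that way. Interferon given beforehand can raise levels of STAT1, IRFs and microbial sensing components, leaving cells primed, while feedback inhibitors such as USP18 dampen further interferon signalling. Interferon acting alongside bacterial stimulation can instead boost IL-10 and suppress IL-12 and TNF-α. Leaving it in the well does not make these exposures equivalent, because the cells have already adapted. And since M. tuberculosis itself induces IFN-β after uptake, exposure during infection is central to what our model needs to represent.

I would therefore hold back the general positive link, because there is a substantial risk that it has the wrong sign for cells already infected. The one change is to compare the existing pretreatment with the same dose added at infection and roughly four hours afterwards, using matched vehicles and the same harvest. If all schedules raise both cytokines, we can enter positive regulation. If they diverge, we should model priming and exposure during infection separately. I am confident that the present design supports only a pretreatment effect, and think suppression with later addition is more likely than not.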